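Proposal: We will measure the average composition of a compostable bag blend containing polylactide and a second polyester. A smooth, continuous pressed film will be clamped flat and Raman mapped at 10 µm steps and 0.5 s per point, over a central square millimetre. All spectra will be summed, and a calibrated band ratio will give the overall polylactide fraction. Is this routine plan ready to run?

Review: These settings resemble ones that cause trouble in particle counting. When readings must individually pass a recognition test, dim ones at object boundaries get thrown away and totals fall. Quick maps of microplastic fragments can thus understate number and especially area. The evidence is mixed, and people counting fragments should check against optical outlines and longer central spectra.

That loss needs a step that leaves weak spectra unassigned, and this plan has none. Every spectrum enters the sum, and the film fills the field, so there are no particle rims or outlines to lose.

I recommend running it as written. Keep the half-second exposures, add all the roughly 10,000 spectra, and read the overall composition from your calibration.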